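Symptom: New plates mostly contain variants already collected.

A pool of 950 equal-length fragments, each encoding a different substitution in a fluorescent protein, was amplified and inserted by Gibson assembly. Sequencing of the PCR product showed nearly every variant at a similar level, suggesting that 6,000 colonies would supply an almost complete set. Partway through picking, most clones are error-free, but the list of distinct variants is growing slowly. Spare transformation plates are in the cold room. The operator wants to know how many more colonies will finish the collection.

The usual first response is to double the picking, which tends to buy more duplicates.

Likely cause: Assembly, transformation and plating can turn a balanced PCR product into a very uneven set of colonies. A forecast from the PCR product is therefore a best case, and a predicted near-complete set may end up about half complete. Variants depleted along the way remain hard to find even with several times the effort. Evidence on the usual size of the loss is sparse, and some libraries escape it, so diagnose your own plates.

Remedy:

1. Estimate the number of independent transformants. It should far exceed the planned picks. If it does not, transform again at a larger scale with brief outgrowth, since sibling cells add no diversity.

2. Scrape representative plates bearing many more colonies than you plan to pick, reserving others from the same transformation. Sequence the plasmids with as little amplification as possible. This step matters most, because it shows what is available to pick.

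3. Downsample the PCR and plasmid reads to equal totals. Poor correlation, vanished variants and a higher Gini coefficient, which measures inequality, indicate skew. They do not reveal whether unequal insertion, too few transformants or overgrowth caused it.

4. From the clones already sequenced, estimate the pure, readable fraction u and the sequence-perfect fraction q. With p as a variant's share of the plasmid reads, average 1 − (1 − u·p·q)^N over all 950 variants, entering zero for those not detected. This gives expected recovery at N total picks.

5. Choose the N that meets your goal. If the curve flattens first, reclone independently or have the absent variants synthesized as a smaller pool.

6. Continue in batches, charting distinct perfect variants against picks. Update the prediction if you fall behind, and quit when a new variant costs more to find than to remake.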